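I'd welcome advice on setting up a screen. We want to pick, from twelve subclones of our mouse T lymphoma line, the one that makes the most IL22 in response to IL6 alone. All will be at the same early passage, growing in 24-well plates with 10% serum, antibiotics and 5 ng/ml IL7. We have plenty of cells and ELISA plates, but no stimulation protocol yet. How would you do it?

**Reply:** Unequal time in culture often muddles clone comparisons, but your matched passages take care of that.

Think instead about what would travel with the cells into the assay. A screen selects for the response to everything in the well. If a routine additive cooperates with the stimulus, the winner may simply be the candidate best at using the combination, even after each one's background is deducted.

Carry over your IL7, and you might bank a clone that needs both cytokines while discarding the best responder to IL6.

At ordinary maintenance doses, IL7 can synergize with IL6 in this kind of line, yet give hardly any IL22 alone. Whether your subclones differ in that respect has to be measured. Wash each thoroughly, plate equal live numbers in IL7-free medium, and dilute the IL6 in that medium too. Test 0, 1, 10 and 50 ng/ml, with and without 5 ng/ml IL7 added back. At 48 hours, measure IL22 and count viable cells in every well. Retest any clone that deteriorates using a shorter incubation, and rank the healthy ones by their increase over vehicle, per viable cell, without IL7.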